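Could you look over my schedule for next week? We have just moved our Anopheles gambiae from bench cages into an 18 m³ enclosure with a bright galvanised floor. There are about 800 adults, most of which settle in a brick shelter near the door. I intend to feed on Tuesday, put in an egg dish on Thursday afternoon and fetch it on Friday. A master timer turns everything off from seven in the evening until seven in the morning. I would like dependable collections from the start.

Add a dim lamp that shines on the egg dish throughout Thursday night, and power it from an outlet that bypasses your master timer. The darkness that suited your bench cages often leads to laying on the floor in an enclosure like this. Bright metal probably looks like water, and your dish will be a tiny target within it.

Put the dish next to the brick shelter before dusk. One Petri dish about 16 cm wide should do, holding a saturated sponge topped with filter paper. Choose a lamp that gives off little heat, narrow its beam to keep it off the metal, and turn it down until the dish only just stands out. Let the ceiling lights go off as usual, since general twilight would not distinguish the dish.

On Friday, collect the paper, turn off the lamp and examine the floor. Experience with this arrangement is limited and there is no established brightness. If you find stray eggs, alternate settings over later collections and keep the lowest that puts most eggs in the dish. A matte floor covering is a reasonable fallback.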